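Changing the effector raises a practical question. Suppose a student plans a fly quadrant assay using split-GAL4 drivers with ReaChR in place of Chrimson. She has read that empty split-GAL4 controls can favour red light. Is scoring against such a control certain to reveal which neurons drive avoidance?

A preference score reflects both the activated neurons and whatever the flies would do in that light anyway. With Chrimson, empty split-GAL4 controls approach red light while empty conventional GAL4 controls do not, so zero can conceal aversion. With ReaChR, that baseline needs measuring.

Nor does subtraction guarantee an answer, since a lower-scoring line may merely lack the control stock's bias. The student should run empty split-GAL4 with ReaChR alongside her lines in one arena, subtract its mean score, and claim avoidance only after checking that the gap depends on retinal.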